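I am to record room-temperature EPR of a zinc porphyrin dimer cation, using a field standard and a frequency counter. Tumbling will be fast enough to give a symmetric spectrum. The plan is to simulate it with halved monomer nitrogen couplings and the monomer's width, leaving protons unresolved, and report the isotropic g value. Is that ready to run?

I would be imposing part of the model, and errors in imposed parts can leak into fitted ones. Geneticists meet this when a one-expansion model fits a population that expanded twice and dates only the dominant event.

Here hopping may well narrow the hidden proton contribution, and a good fit could conceal that, probably through offsetting exchange broadening. If I wanted a rate, I would need ENDOR couplings and a refitted residual width.

But leakage needs a fitted quantity that can compensate. My g value comes from the spectrum's centre, and widening or narrowing a symmetric pattern leaves its centre in place. I'll run the plan as written, calibrate the field and report g.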